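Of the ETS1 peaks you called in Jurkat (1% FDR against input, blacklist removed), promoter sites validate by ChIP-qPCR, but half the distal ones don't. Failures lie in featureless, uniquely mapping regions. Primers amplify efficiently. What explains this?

My best bet is that the failures are false calls in closed chromatin. ETS1 mostly binds accessible DNA, and a 1% FDR against input doesn't cover systematic bias. Promoter peaks are nearly all open, so these false calls collect in the distal set.

First overlay DNase-seq or ATAC-seq regions from Jurkat, or from primary CD4 T cells. Failures should be mostly closed and passing sites open. Also compare fold enrichment, replicate support, H3K27ac and a central ETS motif, since some sites may be real but below qPCR sensitivity. RUNX1 binding adds support.

If the failures are open, inspect the reads. Stacks of identical fragments in one library suggest PCR artefacts, so deduplicate and call again. Thin input coverage or broadly raised signal suggests poorly corrected background, including copy number gains, and calls for deeper, matched input. Convincing peaks confined to one library raise the possibility of carryover from another ChIP or amplicon, so compare them with other targets handled alongside it.

If the peaks reproduce and carry motifs, check that your 80 to 120 bp amplicons span the summits, then repeat with more chromatin, comparing percent input against IgG and two negative regions.

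For now, keep peaks whose best 250 bp overlaps an accessible region, also requiring IDR at 0.05 if you have replicates. Save the rest, as some may be real. Test about ten new sites each from kept peaks, dropped peaks and open regions without peaks. Only the first group should commonly pass, so reconsider the map or filter if dropped peaks often do. For any crucial site, loss of signal after ETS1 depletion is the best evidence.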